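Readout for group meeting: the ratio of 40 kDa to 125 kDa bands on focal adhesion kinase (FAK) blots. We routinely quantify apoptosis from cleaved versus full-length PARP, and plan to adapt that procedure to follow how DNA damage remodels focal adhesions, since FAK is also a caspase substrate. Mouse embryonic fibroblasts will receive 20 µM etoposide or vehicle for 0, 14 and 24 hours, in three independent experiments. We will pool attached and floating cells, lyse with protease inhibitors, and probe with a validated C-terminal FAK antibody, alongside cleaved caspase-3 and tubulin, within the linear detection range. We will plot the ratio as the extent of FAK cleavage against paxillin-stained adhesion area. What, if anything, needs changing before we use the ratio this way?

Your handling covers the usual ways a cleavage ratio goes wrong. Pooling retains the apoptotic cells that detach, protease inhibitors limit cutting after lysis, and linear detection keeps the intensities meaningful. The two sizes may transfer with different efficiencies, but a consistent bias still permits a relative comparison.

What remains is the assumption carried over from PARP, that the small band arises only by cutting the large one. The FAK gene also produces FRNK, a separate protein expressed from an internal promoter, which consists of FAK's C-terminal region and runs at about 41 to 43 kDa. Fibroblasts can express it, and a C-terminal antibody is expected to recognise it. Antibody validation does not help, because the epitope is truly shared, and your gel may not separate FRNK from a cleavage product near 40 kDa.

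Could the controls deal with that? The vehicle and zero-hour lanes would show whether a band is already present, but subtracting it assumes that etoposide leaves FRNK abundance unchanged. Cleaved caspase-3 shows that caspases are active without identifying the source of this band. I cannot tell how much FRNK your cells make, but even a constant amount would raise the ratio as full-length FAK fell for any reason. FRNK also localises to adhesions and antagonises FAK, so it could correlate convincingly with paxillin area without any cleavage being involved.

Cleavage does leave evidence that FRNK cannot supply, namely a complementary N-terminal fragment of roughly 80 to 90 kDa. Other proteases, such as calpain, can yield similar pieces, so attributing that fragment to caspases requires showing that it depends on their activity.

Your plot also pairs pooled lysate with imaging of attached cells. It can describe how the culture changes over time, but much of the cleavage may lie in cells that no longer have adhesions to measure.

I would therefore not label the 40/125 ratio as FAK cleavage. Keep the time course, but probe with an N-terminal FAK antibody and quantify the large fragment against full-length FAK, and include an etoposide condition with a pan-caspase inhibitor such as Q-VD-OPh. If the fragment appears with etoposide and is suppressed by the inhibitor, plot that ratio as your population measure of caspase-dependent cleavage.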